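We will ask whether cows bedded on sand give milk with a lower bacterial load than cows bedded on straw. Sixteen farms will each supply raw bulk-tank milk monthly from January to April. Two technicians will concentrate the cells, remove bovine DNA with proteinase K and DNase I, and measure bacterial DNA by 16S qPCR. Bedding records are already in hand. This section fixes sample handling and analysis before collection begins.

**Preparation.** Both technicians will combine 45 mL milk with 3 mL of 0.5 M EDTA (pH 8.0) and 2 mL TE before the first centrifugation (13,000 × g, 20 minutes, 4 °C). Briefly treating the pellet afterward is not an acceptable substitute. Untreated milk forms a casein clot whose remnants probably hamper proteinase K, and that route can be expected to raise Ct by about 1.6–2 cycles.

**Deviations.** We will record the order of addition and the pellet's appearance for every tube. Samples spun untreated will be prepared again from reserve milk.

**Comparison.** We will compare farm mean Ct values between bedding types, after checking samples against extraction blanks. Differences will be expressed as (1 + E)^ΔCt, where E is amplification efficiency. On this scale, inconsistent EDTA order could imitate a three- to fourfold bedding effect.

**Verification.** Support for that figure is limited and does not separate timing from dose or contact time. Before January, we will try both orders on replicate aliquots of one milk, with template dilutions to reveal inhibition.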